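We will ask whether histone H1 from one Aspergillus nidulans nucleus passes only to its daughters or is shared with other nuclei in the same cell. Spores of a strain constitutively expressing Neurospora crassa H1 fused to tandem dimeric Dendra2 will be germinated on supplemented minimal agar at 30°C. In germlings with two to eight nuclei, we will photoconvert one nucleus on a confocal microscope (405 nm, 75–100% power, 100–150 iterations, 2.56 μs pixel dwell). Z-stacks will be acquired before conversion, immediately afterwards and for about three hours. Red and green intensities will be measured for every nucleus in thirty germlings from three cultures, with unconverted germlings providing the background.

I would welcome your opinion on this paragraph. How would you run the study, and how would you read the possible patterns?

The design can answer the question, and I would run it essentially as written. Red signal that builds up in nuclei outside the converted lineage means that H1 is shared.

Choose well-separated interphase nuclei in germlings without septa, and image roughly every 5–10 minutes with low laser power so that you can follow each division. Three hours should cover one or two mitoses. Subtract background and treat the germling as the unit of analysis.

If H1 passes only to daughters, each will receive about half the red signal while the other nuclei stay at background. If it is shared, the other nuclei will gain red as the converted lineage loses it. A gradual gain suggests interphase exchange, while a step at mitosis suggests release and reuptake when the nuclear pores partly disassemble. Green recovery alone is uninformative because new protein is continually made.

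Could the method itself produce apparent sharing? Stray 405 nm light would turn neighbours red at once, which the immediate stack reveals, and conversion does not continue after the pulse. Serious damage would show as stalled growth or mitosis. The tag might alter the exchange rate, but linker histones normally bind chromatin transiently, and neither a related fungal H1 nor a bulky tag is likely to create a route between nuclei. Delayed red signal in other lineages can therefore be read as transfer through the common cytoplasm.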